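A fluorescent reporter is supposed to let you separate activated heart fibroblasts from resting ones. But early after a heart attack in mice, most activated cells aren't glowing yet, probably because the reporter is slow to catch up. You sort them into the resting tube, and your two samples look too much alike.

Now take a tracer, injected to identify mouse cortical neurons that send axons down to lower brain regions. A small injection misses the oldest group. Call every unlabelled cell the other type, and you can get the order of their births backwards. Both times, someone has trusted a label to be complete.

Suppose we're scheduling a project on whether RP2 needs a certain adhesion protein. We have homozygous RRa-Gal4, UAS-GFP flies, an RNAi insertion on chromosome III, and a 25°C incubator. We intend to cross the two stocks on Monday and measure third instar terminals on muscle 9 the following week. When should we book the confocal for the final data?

Not yet, because that timetable trusts a label too. The driver is our tracer, and RP2 may be the group it skips. We could photograph healthy terminals and declare the protein unnecessary, having hardly knocked it down.

Neither comparison tells you the remedy, so here it is. At third instar, one driver-GFP chromosome can give you essentially just aCC, on muscle 1. Two bring in RP2, on muscles 2, 9 and 10. Monday's cross gives one, so regard it as an aCC experiment.

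Experience varies among labs, so spend that first week staining one-copy and two-copy larvae for GFP and HRP. Budget several generations to recombine the RNAi onto the driver chromosome in females, confirm every transgene, and cross back to the homozygous driver. Use larval markers to exclude balancers, and give controls two copies. Book once you've confirmed knockdown in RP2.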